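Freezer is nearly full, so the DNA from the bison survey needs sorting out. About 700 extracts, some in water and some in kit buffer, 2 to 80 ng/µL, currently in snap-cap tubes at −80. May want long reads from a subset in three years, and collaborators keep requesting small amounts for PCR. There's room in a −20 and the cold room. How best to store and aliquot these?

I'd split each extract once into an archive at −80 and a working stock at −20. Use 0.5 mL low-binding, gasketed screw-cap tubes in 96-position racks, ideally barcoded, so the archive shrinks to eight racks. Skip the cold room for long storage because of evaporation and microbial growth.

Thaw one rack's worth at a time, flick and spin down. Add one ninth volume of 10× low-EDTA TE to the water extracts, giving 10 mM Tris and 0.1 mM EDTA at pH 8, which protects DNA without troubling PCR. Those in kit buffer can stay as they are.

Move about 20 µL, or at most a third, into the working tube and send collaborators 5 to 10 µL from that. Dilute strong working stocks to around 10 ng/µL, leaving weak ones and all archives neat. Log positions and remaining volumes as you go.

Choose the long-read candidates now, looking for about 1 µg with fragments mostly above 20 kb on a TapeStation or similar. Transfer them with wide-bore tips, never vortex, and leave them frozen until needed. If they're already sheared, save any source material for fresh extraction.

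If eight racks won't fit, keep only those candidates at −80. Buffered DNA for PCR lasts years at −20, provided the freezer doesn't defrost automatically.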